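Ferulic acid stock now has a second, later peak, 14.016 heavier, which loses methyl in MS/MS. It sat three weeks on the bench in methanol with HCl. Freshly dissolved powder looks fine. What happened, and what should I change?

You have almost certainly made methyl ferulate. HCl in methanol esterifies the carboxylic acid readily at room temperature, adding CH2 (14.016) and increasing reversed-phase retention. The methyl loss isn't diagnostic by itself, because ferulic acid also loses methyl from its methoxy group, but the storage history and clean fresh solution are convincing.

- Discard the stock and its dilutions. Your powder is fine.
- Make the new stock at about 1 mg/mL in methanol without acid, or in DMSO to avoid the alcohol entirely. Acidified ethanol would just give the ethyl ester.
- Store aliquots in amber vials at -20 °C, since light also converts trans-ferulic acid to the cis isomer, giving an extra peak of the same mass.
- Prepare working dilutions on the day. If they need acid, use 0.1% formic acid in water and acetonitrile.

If you need confirmation, coinject authentic methyl ferulate, looking for m/z 207.066 in negative mode or 209.081 in positive mode.

Recheck anything quantified against the old stock, because a depleted standard makes sample concentrations read high. Don't correct it by adding the two peak areas, as their responses differ. If your samples are also extracted in acidified methanol, check them for the same ester.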